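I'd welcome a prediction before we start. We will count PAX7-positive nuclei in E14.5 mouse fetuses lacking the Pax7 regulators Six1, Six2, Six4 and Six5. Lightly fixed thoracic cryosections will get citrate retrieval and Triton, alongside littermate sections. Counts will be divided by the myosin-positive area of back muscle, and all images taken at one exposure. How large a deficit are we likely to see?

The obvious worry is that smaller muscles hold fewer cells anyway, but dividing by muscle area covers that. I'm more concerned that your perturbation can change both how many cells there are and how visible each one is. Where that happens, the most affected cells tend to go unrecorded. In fly larval tissue, for example, cells far into death show little of a stress reporter, probably because dying depletes it, and so only survivors appear to have responded.

In your fetuses it is the missing regulators that probably leave each cell short of marker. Expect bright littermates and apparently empty mutants. That would overstate the deficit, since mutant back muscle still has a small PAX7-positive population at this age.

Identical processing won't protect you from a false zero when the stain is only sensitive enough for normal cells. To reveal the mutant ones, permeabilise in −20°C acetone for 10 minutes and let the slides air-dry for 10 minutes before blocking. The benefit is known only qualitatively, so I can't promise a number. On adjacent mutant sections, test acetone with and without citrate against your current method, including slides without primary antibody. Then use the best version for every fetus, and report cell number separately from brightness.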